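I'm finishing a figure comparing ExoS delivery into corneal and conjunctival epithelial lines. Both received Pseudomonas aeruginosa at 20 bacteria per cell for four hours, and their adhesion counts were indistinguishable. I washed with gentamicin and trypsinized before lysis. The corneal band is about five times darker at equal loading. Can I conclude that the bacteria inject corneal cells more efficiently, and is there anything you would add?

Count the bacteria inside and outside each line before making that claim. Matching adhesion leaves room for severalfold differences in entry, and ExoS from bacteria that have entered is protected from trypsin along with injected ExoS.

1. Reproduce your four-hour infection on chamber slides, adding an earlier sample while cells are still flat.
2. Stain accessible bacteria first. Fix, permeabilize, and stain all bacteria in a contrasting color, along with ExoS and actin. Bacteria lacking the first stain are internal.
3. Score about 150 cells per condition across separate experiments, noting any ExoS surrounding internal bacteria.
4. Calculate corneal-to-conjunctival ratios for the band and for each bacterial population per cell. Total CFU cannot substitute, since it merges the populations.
5. Repeat for any other strains or treatments, checking whether bands converge when uptake does.
6. Check whether the darker band comes with a greater RalA shift.

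If the internal ratio approaches five, write that corneal cells contain more ExoS and internalize more bacteria, leaving surface injection unresolved. If entry is rare or equivalent, your interpretation is reasonable.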